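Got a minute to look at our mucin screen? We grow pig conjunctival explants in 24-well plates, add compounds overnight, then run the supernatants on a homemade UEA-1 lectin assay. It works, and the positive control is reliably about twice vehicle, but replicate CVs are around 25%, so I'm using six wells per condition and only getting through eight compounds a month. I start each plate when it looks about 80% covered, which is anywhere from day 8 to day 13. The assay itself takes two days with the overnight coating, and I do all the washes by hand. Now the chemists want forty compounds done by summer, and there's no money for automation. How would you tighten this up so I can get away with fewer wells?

My bet is that most of the scatter comes from differing goblet cell numbers between wells, so start by expressing secretion as a fraction of each well's own mucin. Collect the supernatant, lyse the cells, assay both and calculate released over total. Check that the lysis buffer doesn't impair coating by spiking it into your standards. If it does, normalize to a timed pretreatment collection instead.

First, though, run one pooled supernatant across a whole assay plate. A CV under about 10% puts the blame on the cultures. Much above that, fix the washing and confirm that your dilutions sit in the linear range.

Then I'd make these changes:

- Standardize the explants with a 2 or 3 mm biopsy punch from one region, and remove them on a set day, since the tissue releases mucin too.
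- Dose on a fixed early day, say day 8, excluding wells outside preset coverage limits. Human outgrowths can keep releasing mucin while production fades and stores shrink, so equal coverage at days 8 and 13 needn't mean equal function. Pig may differ, so compare those days once for total mucin per µg of cell protein, since the released fraction can hide a decline. If you want compounds that boost production, also check MUC5AC mRNA against fresh epithelium.
- Rinse gently and rest the cells before dosing, because rough medium changes trigger secretion. Try a two to four hour exposure, which may lower background if your compounds act quickly.
- Put vehicle and positive controls on every plate, randomize positions and compare within each pig.
- Freeze supernatants and assay them in batches, washing with a multichannel or handheld manifold, so those two days cover several plates.

At a CV of 15%, three wells give slightly better precision than six do now. If it stays high, pool dissociated outgrowths and seed equal numbers into 48-well plates, checking that mucin stores and the positive control survive passaging and the extra days in culture.

Even at 25%, you can triage with three wells. Six compounds plus both controls fill a plate, so forty compounds need seven plates at one concentration. Retest the best eight or so in three pigs, with a dose response and an LDH assay, since damaged cells dump mucin and look like hits.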